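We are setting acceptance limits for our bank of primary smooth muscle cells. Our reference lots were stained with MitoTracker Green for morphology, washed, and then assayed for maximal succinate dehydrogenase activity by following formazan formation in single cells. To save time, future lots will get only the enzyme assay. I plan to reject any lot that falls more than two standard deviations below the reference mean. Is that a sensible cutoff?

**Best answer:** Rebuild the reference before choosing a cutoff. Ordinary MitoTracker Green staining, such as 200 nM for 15 minutes, can reduce the activity you are measuring. Your future lots won't carry that handicap, so a weak lot could pass against an artificially low standard.

Extensive washing doesn't prevent the loss, and neither does bypassing the respiratory chain with methoxyphenazine methosulphate. Close agreement among reference lots is no reassurance either, since they all received the dye.

Thaw sister vials, assay them unlabelled exactly as you will assay future lots, and recalculate the mean and standard deviation. Stain a parallel dish from each to learn how biased the old values were. You need that comparison because the evidence covers just one dose in human airway smooth muscle, and there is no accepted multiplier for rescuing stained rates.

Morphology can come from separate stained dishes if lot averages are enough. For paired readings in individual cells, switch to GFP targeted to the mitochondrial matrix, and confirm that rates match unlabelled controls. Reset any volume density limits too, as GFP yields larger values than MitoTracker.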